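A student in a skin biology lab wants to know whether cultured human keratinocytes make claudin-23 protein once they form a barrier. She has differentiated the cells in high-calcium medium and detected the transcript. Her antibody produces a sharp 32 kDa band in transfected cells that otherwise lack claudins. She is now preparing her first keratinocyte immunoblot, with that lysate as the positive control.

Image entire lanes, from about 15 to 250 kDa, and identify the keratinocyte band by knockdown.

**Question 1. Why is lining it up with the positive control insufficient?**

The control demonstrates antibody recognition. In epithelia, claudins can form assemblies that resist SDS, so the native protein may migrate far above 32 kDa. Inspecting only that region risks a false negative.

**Question 2. How should she decide which band is real?**

She should load a non-targeting control next to two independent knockdowns, all equally confluent and differentiated. She should accept bands of any size that diminish in both, and check that junctional staining also diminishes. Bands unaffected by effective silencing are probably unrelated proteins.

**Question 3. What would a validated band at 130 kDa mean?**

Dividing 130 by 32 suggests roughly four subunits, which fits an SDS-stable oligomer without establishing its composition. She should not assume this size beforehand. It rests on sparse evidence from colonic cells, and her own knockdowns may point to a monomer in skin cells.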